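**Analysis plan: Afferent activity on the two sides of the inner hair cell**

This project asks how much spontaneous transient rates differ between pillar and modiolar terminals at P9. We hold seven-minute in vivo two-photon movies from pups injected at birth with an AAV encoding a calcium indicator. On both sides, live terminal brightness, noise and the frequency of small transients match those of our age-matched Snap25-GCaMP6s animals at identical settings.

Viral labelling can undercount activity when expression is so weak that small transients are lost in noise, and baseline work then calls for a transgenic line. Our terminals match the transgenic reference in brightness, noise and small-event detection, so that concern does not apply.

We will analyse the existing movies in the standard way. Each terminal's rate will be its number of accepted ΔF/F0 peaks divided by seven minutes. We will average pillar and modiolar rates separately within each mouse, then report the paired difference with its confidence interval.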